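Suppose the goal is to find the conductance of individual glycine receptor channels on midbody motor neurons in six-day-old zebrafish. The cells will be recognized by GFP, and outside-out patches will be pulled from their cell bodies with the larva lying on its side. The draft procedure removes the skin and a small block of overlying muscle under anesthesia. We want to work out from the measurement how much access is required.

Start with the quantity sought. Conductance is γ = i/(V − E), where i is the current step when one channel opens, V is the holding potential, and E is the reversal potential. The steps are only a few picoamperes, so background noise must be smaller still. Noise from the seal falls as its resistance rises, which makes a gigaohm seal essential. Such a seal requires clean glass against clean membrane, and a pipette driven through muscle arrives fouled.

The argument would run differently if the data were fluorescence from a population. In the midbody at this age, most nearby motor neurons take up AM ester calcium dye when skinned muscle is simply soaked for an hour, so dissecting for that purpose adds avoidable difficulty. These data, though, come from a piece of membrane that must be physically reached and withdrawn, and GFP already identifies the cell.

It follows that the pipette needs an open path. Keep the draft procedure, clear the muscle over a segment or two, and pull patches from the exposed cell bodies.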